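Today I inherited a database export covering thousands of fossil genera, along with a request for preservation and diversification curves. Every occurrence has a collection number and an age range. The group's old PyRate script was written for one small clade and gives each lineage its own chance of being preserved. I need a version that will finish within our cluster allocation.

My first impulse is to switch on Gibbs sampling and change nothing else. But that leaves -mG in the script, and Gamma heterogeneity under Gibbs can produce false convergence at this scale. Would I notice from one trace? Probably not, since a chain can sit still for ages before jumping, while another sits just as still at quite different preservation rates. Waiting it out could exhaust our allocation.

So I will delete -mG and say that lineage differences are ignored. Without it, Gibbs should reproduce Metropolis-Hastings almost exactly. I will plot their rates and times against each other for a small subset and look for the one-to-one line.

For the full job I need a margin of records at either end, ten sets of collection-level random ages, -PPmodeltest, and -pP 1.5 0. I will begin at 10 million iterations, drop the first tenth, and extend until effective sample sizes all top 200. Nothing gets merged until I have compared preservation across replicates, bin by bin. After that, -ginput and LiteRate will give me better resolved diversification curves.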